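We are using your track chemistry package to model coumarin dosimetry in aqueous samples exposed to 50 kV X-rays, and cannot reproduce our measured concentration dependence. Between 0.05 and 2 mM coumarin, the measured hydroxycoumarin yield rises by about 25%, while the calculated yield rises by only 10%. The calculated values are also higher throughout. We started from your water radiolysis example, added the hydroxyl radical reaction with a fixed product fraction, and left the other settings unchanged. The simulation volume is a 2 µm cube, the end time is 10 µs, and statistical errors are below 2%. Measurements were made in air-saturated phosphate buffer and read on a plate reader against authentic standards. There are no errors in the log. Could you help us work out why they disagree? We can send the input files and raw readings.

My best bet is that something in your samples competes with coumarin for hydroxyl radicals, which a pure water example would omit. That lowers the yield most at low coumarin, explaining both the steeper dependence and some of the offset. A competitor taking about 12% of the radicals at 0.05 mM would be enough, and tens of micromolar ethanol or DMSO can do that or more. Dissolve the coumarin directly in fresh buffer without solvent, and compare 0.05 and 2 mM in clean glass, at your usual and tenfold lower phosphate concentrations. If the rise approaches 10%, use the cleaner preparation or add the competitor as a first-order sink.

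Next, check the product fraction. Only a few percent of scavenged radicals give fluorescent 7-hydroxycoumarin, and the fraction depends on oxygen, so use a value for that isomer in aerated solution. An error here, or in the dose, shifts the whole curve, so compare shapes after normalising at 2 mM. Fricke dosimetry in the same vessels, with a yield appropriate to 50 kV, will check the dose.

The readout could also distort the slope. Subtract unirradiated blanks and prepare standards at each coumarin concentration and the same pH. Exciting near 365 to 370 nm reduces absorption by coumarin itself. Spiking irradiated samples with standard should give equal recovery throughout.

In the simulation, confirm that the source represents the secondary electrons from your filtered spectrum, since a default fast-electron source would overestimate radical escape. Many of those electrons travel further than 2 µm, so try a cube of 100 µm with a central source. Also extend the end time to 100 µs to complete scavenging at 0.05 mM, although that will, if anything, flatten your calculated curve.

If the gap remains, plot measured yield against dose at both concentrations, since curvature would suggest oxygen depletion or secondary chemistry. Please do send the inputs and readings, with the stock solvent, buffer recipe, dose and tube filtration.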